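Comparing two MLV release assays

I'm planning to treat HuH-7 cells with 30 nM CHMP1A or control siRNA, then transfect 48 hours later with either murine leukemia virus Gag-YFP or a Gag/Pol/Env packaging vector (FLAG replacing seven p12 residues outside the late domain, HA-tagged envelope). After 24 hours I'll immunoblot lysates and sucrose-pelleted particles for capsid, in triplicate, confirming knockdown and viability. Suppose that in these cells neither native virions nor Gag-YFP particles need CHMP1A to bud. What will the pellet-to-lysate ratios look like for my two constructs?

Your blot measures pelletable capsid antigen relative to what remains in cells, so I would first ask whether the tags could create a CHMP1A requirement that native virus lacks. The FLAG substitution lies in p12, but leaves the PPPY late domain intact, and HA on Env should have little bearing on Gag-driven budding. The tags would have to reroute ESCRT recruitment, which is unlikely. Even a modest tag-related release defect would affect both siRNA arms and cancel.

Gag in extracellular vesicles or debris could also pellet and hide a budding defect. With viable cells and a sucrose cushion, that should be a minor share of the signal. A dominant-negative VPS4 control would show that your assay can register a real block.

I expect each construct's ratio to be essentially unchanged by CHMP1A knockdown, at about 100% of its own control. The absolute ratios need not match each other. Gag-YFP lacks protease and will run at roughly 90 kDa, whereas the packaging vector will give mostly p30 in pellets and Pr65 plus cleavage products in lysates. Sum the capsid-containing bands in each lane, and compare knockdown with control within each construct.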